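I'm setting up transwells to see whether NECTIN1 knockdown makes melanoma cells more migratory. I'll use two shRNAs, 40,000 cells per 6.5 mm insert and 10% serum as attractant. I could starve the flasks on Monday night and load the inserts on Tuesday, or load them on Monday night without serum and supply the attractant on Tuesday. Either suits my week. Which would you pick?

Your schedules differ in whether the structure you're studying exists when measurement starts. When a test lacks the setting that an effect depends on, it understates that effect, however carefully it's run. One antifungal, for instance, seems inactive against Cryptococcus in room air but works at tissue levels of carbon dioxide, possibly through changes in the fungal membrane.

For NECTIN1, the necessary setting is a joined layer of cells. On your first schedule, harvesting breaks the junctions minutes before the gradient begins. Controls can then cross as freely as knockdowns, and both shRNAs would appear to do nothing.

Pick the second, so that the starvation period also lets junctions form on the membrane. Your cell number is a good starting density. Wash the cells, resuspend them without serum, insulin or IGF1, and give them 12 hours with 100–200 µL of that medium above and 600 µL below. On Tuesday, lift each insert gently into a well containing serum, keeping the top serum-free. Fix spares at that moment to count early crossers and confirm α-catenin at the borders of control cells.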